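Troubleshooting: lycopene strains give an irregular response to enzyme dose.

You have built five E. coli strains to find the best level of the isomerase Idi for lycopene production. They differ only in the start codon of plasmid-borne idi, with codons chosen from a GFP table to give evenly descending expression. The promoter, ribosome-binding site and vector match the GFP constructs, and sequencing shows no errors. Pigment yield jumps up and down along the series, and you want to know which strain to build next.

**Likely cause.** Your series may not descend at all. A start codon's strength can shift severalfold between genes, even behind identical upstream DNA, and even the common starts can swap rank. Folding of the mRNA and nearby alternative starts probably contribute. A sixth codon from the table would be another guess.

**Remedy.** Screen codons on idi itself.

1. Check its first few codons for another in-frame start, which could maintain expression whatever you substitute.
2. Amplify it with a primer carrying N, a mix of all four bases, at each start position. Sequence the pool to confirm an even mix.
3. Screen about 100 colonies by color. This gives a 99% chance of including an acceptable codon if three of the 64 would do. Many may be inactive.
4. Measure lycopene and biomass in promising clones alongside the unmodified parent.
5. Sequence, rebuild and retest the best, including any that the table calls silent.

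Measure Idi protein before describing a winner as turned down. Evidence for this approach covers few genes, so rely on your retest.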